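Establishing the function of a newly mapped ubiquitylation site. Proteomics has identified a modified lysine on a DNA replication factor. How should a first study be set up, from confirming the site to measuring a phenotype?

First confirm the site by comparing wild type with a lysine-to-arginine mutant in a denaturing His-ubiquitin pulldown, blotting for the factor. Include N-ethylmaleimide and an untagged ubiquitin control, since diglycine remnants also arise from NEDD8 and ISG15. If modification persists, mutate neighbouring lysines.

Next, establish when it occurs by comparing G1, S phase and replication stress. Proteasome inhibition and a cycloheximide chase help distinguish degradation from signalling.

Make the mutation endogenously in two independent clones, checking abundance and chromatin binding. Measure growth, S phase progression and drug sensitivity under the conditions that induce modification, also testing backgrounds lacking backup pathways.

Attribute a phenotype to ubiquitylation only with independent support, such as epistasis with the responsible ligase or rescue by a ubiquitin fusion. The substitution itself can impair a protein, as K164R may in fission yeast PCNA, though evidence there is mixed. Check that ligase loss reproduces each phenotype and that the double mutant is no worse.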